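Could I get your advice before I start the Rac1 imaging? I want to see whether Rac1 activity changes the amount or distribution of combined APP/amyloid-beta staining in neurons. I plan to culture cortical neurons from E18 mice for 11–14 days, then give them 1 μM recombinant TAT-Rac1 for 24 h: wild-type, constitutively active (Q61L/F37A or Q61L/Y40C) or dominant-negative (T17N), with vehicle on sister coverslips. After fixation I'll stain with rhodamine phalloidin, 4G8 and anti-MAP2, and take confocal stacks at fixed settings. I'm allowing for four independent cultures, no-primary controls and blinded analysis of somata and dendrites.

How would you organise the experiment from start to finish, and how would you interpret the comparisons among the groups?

Let's first ask whether the proteins could simply injure the neurons, since shrinkage can concentrate staining. To explain our result, damage would need to be widespread enough to show as beaded MAP2 or cell loss. At 1 μM, TAT fusions are generally tolerated, so that is unlikely with clean preparations. Wild-type also provides a comparison carrying the same tag.

Next, can 4G8 see mouse protein? Its epitope is conserved, and recognising both APP and amyloid-beta suits our question.

So we can go ahead. We randomise sister coverslips to all five conditions, treat at a matched age, fix in paraformaldehyde after 24 hours and permeabilise identically. We use a non-mouse MAP2 antibody, acquire unsaturated sequential stacks, and measure 4G8 intensity, puncta and dendrite-to-soma ratio within MAP2 masks, recording cell counts too. Phalloidin reports the actin response, and culture is our unit of comparison.

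Wild-type against vehicle tests adding the fusion protein, and mutants against wild-type test activity. Opposite shifts with active mutants and T17N would best support Rac1 control, although T17N may do little if basal activity is low. F37A broadly retains PAK signalling while impairing ruffling, and Y40C does the reverse, so differences suggest an effector branch. We report changes as combined APP/amyloid-beta staining.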